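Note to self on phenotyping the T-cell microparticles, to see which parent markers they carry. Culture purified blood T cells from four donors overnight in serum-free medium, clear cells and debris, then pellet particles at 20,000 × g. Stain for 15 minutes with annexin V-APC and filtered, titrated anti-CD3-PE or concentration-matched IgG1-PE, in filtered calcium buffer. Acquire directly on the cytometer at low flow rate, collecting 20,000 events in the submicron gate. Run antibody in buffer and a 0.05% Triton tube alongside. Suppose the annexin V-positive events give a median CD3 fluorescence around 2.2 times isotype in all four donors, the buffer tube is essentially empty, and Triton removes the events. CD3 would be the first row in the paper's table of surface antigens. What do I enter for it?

A shift of 2.2 times isotype in four donors looks like dim CD3, and the parent cells certainly have it. Could I be counting antibody aggregates? The reagent is filtered, the buffer tube is empty and Triton removes the events, so that is unlikely. Detergent sensitivity also argues against calcium precipitates, and serum-free culture excludes serum vesicles. Unbound PE adds background in an unwashed sample, but should add roughly as much to the isotype tube if the conjugates are similarly bright. Coincident particles remain possible at low flow, though they would not alone explain a preference for anti-CD3.

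So I probably have membrane particles. What does the antibody meet when it reaches one? After a night without serum, many may come from stressed or dying cells, with exposed phosphatidylserine, altered proteins and possibly leaky membranes. An antibody can stick to such material without its antigen, to an extent that depends on its own charge, variable regions and conjugation. My IgG1 matches the concentration, but not necessarily those properties. On a whole T cell, the mismatch would be trivial beside the signal from tens of thousands of CD3 molecules. On a submicron particle carrying perhaps a handful, it could account for the entire twofold shift.

None of my controls separates these explanations. The buffer tube contains no membrane to stick to, and Triton destroys the particle however the antibody was attached. Four donors stained with the same two reagents would reproduce a reagent difference just as faithfully as real CD3.

I am confident that this does not yet establish CD3, and it does not show absence either. I will enter "indeterminate, 2.2 times isotype, specificity not established, n = 4". Before the table is final, I will stain particles prepared identically from CD3-negative cells, such as B cells, with the same reagents at matched particle concentration, and change the entry to positive only if the T-cell particles clearly exceed their shift.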